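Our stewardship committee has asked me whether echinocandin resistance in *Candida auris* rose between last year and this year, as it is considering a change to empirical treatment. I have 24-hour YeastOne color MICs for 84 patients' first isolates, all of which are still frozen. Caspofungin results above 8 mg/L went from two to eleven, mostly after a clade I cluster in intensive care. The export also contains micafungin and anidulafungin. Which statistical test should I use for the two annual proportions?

Establish which isolates belong in the numerator first. Wild-type *C. auris*, notably in clade I, can metabolize the dye across the whole caspofungin row while its growth is suppressed. A cluster of such isolates would mimic rising resistance.

Regrow and retest all thirteen off-scale isolates, because the export cannot tell you how much grew. At 24 hours, view each fully pink caspofungin row with a magnifying mirror. Assign the MIC to the lowest concentration that cuts growth by about 50% against the drug-free control, and label it as a growth reading. Keep the off-scale value only where no well does so. Rows that change color keep their first purple or blue well.

Next, screen all 84 using the micafungin and anidulafungin color MICs, and sequence *FKS1* when either exceeds 0.25 mg/L. The tentative 4 mg/L breakpoint can miss roughly a third to a half of mutants.

Then compare confirmed proportions, remembering that clustered cases are not independent. These reading rules have narrow support and no outcome validation, so check them against reference microdilution before changing policy.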